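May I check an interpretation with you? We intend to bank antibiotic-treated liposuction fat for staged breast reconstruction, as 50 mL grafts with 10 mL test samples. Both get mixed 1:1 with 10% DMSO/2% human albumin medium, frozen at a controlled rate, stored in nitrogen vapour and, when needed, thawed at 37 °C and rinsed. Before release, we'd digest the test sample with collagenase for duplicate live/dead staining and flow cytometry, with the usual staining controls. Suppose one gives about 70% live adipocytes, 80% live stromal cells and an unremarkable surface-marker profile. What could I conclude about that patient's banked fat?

Cell survival through freezing depends mainly on cryoprotectant exposure and on cooling and warming rates. Your test sample shares the graft's tissue, antibiotic treatment, final 5% DMSO and storage history, which leaves size as the difference. Could a fivefold larger volume fare much worse? It would need a substantially different temperature history. At a typical controlled rate of about 1 °C per minute, both should follow the programme reasonably closely, and in ordinary flat freezing bags the extra volume mostly adds area, with little added thickness. The graft may take a few minutes longer to thaw, but slowly frozen cells tolerate modest differences like that, so I'd treat the sample as representative.

You could reasonably conclude that this patient's banked fat is well preserved, with roughly 70% viable adipocytes and 80% viable stromal cells among those recovered, and the expected mix of stromal populations. If those figures meet your preset limits, they support release on viability and cell composition without thawing a full graft to check.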